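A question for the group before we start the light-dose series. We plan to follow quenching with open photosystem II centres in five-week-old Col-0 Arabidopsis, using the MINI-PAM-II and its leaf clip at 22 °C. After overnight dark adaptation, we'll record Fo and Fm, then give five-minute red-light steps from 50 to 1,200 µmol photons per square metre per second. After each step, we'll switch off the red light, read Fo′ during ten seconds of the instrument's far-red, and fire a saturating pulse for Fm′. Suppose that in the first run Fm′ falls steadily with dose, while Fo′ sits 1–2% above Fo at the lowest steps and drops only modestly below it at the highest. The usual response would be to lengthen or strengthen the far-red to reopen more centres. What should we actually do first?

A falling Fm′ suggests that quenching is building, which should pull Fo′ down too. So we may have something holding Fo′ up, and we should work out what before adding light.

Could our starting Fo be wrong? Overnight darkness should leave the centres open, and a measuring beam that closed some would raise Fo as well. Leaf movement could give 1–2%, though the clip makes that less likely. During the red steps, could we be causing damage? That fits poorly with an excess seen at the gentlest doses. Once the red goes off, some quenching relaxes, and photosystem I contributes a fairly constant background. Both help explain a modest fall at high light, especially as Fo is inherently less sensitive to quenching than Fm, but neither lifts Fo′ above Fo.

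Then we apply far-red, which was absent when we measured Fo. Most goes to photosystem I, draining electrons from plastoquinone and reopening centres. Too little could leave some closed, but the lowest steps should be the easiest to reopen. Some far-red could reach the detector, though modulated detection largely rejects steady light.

That protection has a limit, because anything that changed the modulated beam itself would pass straight through as apparent fluorescence. A small, fixed inflation would show above Fo where quenching is slight and merely blunt the fall where it is strong. Our pattern allows that, but it also allows a few centres staying closed, so we cannot choose from the curve.

The missing fact is an equipment quirk that came to light only through experiment and has not been widely tested. On the MINI-PAM-II, the internal far-red can increase the measuring light a little while it is on. Uncorrected Fo′ values then understate quenching with open centres, however completely we have reopened them.

So our first move is to find out whether our unit does this, and by how much. We'll put a non-living fluorescence standard in the clip, keep the settings from the run, and compare its signal with and without ten seconds of far-red. A non-fluorescent blank will show any stray-light offset to subtract. We'll then divide each reading made under far-red by the factor by which the standard rose. If the standard stays flat, no correction is needed, and we can turn to the leaf's response to far-red knowing that the excess does not come from the beam.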